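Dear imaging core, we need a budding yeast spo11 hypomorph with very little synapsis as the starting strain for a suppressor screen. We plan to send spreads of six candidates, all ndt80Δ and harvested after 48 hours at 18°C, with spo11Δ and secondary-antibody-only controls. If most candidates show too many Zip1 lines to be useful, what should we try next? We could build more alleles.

Dear colleagues, nonspecific staining would be most people's first concern, but your two controls cover it.

We'd look instead at the two days that pass before anything is measured. An effect can be strong early and gone by the endpoint. Small clots delivered to a rat's brain really do block vessels, for instance, yet a search the next day can find none.

In your cultures, the thing that disappears may be the synapsis defect, since weak Spo11 probably continues cutting throughout the arrest. You could discard just the strain you need. Long ndt80 arrest lets some severe hypomorphs form synaptonemal complex in almost all nuclei, while others respond little, so even the lowest scorer need not be normally the weakest.

Before building alleles, retest these six with NDT80 intact at 18°C. Bracket 30 hours if your background is slow, and harvest each at its own prophase peak. Stain for Red1 as well as Zip1, and we'll score at least 100 Red1-positive nuclei per candidate.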